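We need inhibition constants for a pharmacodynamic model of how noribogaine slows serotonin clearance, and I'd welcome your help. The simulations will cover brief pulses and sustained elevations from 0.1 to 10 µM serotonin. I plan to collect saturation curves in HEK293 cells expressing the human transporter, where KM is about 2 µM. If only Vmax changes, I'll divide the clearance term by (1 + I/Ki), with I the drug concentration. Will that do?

That term forces IC50 to be constant, so it could underestimate inhibition during sustained elevations. Noribogaine's KM effect is undetectable, but its IC50 decreases approximately threefold across your range when high serotonin is also present beforehand.

Measure uptake inhibition at 0.1 and 10 µM serotonin, each after 10 minutes with drug alone and after 10 minutes with drug plus serotonin. Match those preincubations in your saturation curves. Then, separately for each schedule, estimate the competitive and uncompetitive constants from IC50 = (KM + S)/(KM/Kic + S/Kiu), where S is serotonin. Check the predicted KM(1 + I/Kic)/(1 + I/Kiu) against your measured KM interval to see whether a drop could have escaped notice. Applying these constants to neurons remains an assumption until you repeat the curves there.

Keep one Ki only if all four IC50s agree with narrow intervals. If IC50 falls on both schedules, model clearance as Vmax·S/[KM(1 + I/Kic) + S(1 + I/Kiu)]. If it falls only after serotonin preincubation, use separate parameters for brief and sustained exposure.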